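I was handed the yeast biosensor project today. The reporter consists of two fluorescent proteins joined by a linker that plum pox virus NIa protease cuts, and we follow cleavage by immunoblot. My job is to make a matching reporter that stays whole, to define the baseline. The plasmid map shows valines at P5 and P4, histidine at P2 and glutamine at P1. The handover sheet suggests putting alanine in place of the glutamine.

First I need to write out the proposed mutant from P8 to P3′ and slide the cut up to two residues either way. I am looking for valine at P4 paired with alanine, serine, glycine or threonine at P1′, whatever sits at P1.

One step upstream, I get a match. The old P5 valine lands at P4, histidine at P1, and the alanine I would introduce at P1′. NIa sometimes tolerates an unusual P1, so my baseline reporter could be partly cleaved.

I'll change P2 and P1 to alanine together, then rescan. I can't assume that this works, since the shifted cut is only inferred and the remedy is not established for plum pox protease or in yeast.

That means testing the original, single and double versions with active and inactive enzyme. I'll probe both fluorescent proteins in case one half is unstable, and express each half as a size marker. Plenty of intact reporter won't prove resistance. I'll accept the control only if neither probe detects protease-dependent fragments.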